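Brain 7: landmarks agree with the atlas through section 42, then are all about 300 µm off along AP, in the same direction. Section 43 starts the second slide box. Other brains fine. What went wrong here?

Most likely, sections were lost or left uncounted at the change of boxes, so everything from 43 onwards has been assigned the wrong AP position. A 300 µm step would be six 50 µm sections, or just one missing section in a one-in-six series.

Compare sections 41 to 44 directly with the atlas and your cutting notes, then consider these in order:

1. If the anatomy jumps further than usual between 42 and 43, tissue is missing or unscanned. Check for an overlooked slide, then insert the images or leave a matching gap in the numbering.
2. If the anatomy progresses normally but the assigned positions jump or repeat, the second box has the wrong starting number or AP offset. Correct that value.
3. If the anatomy repeats or steps backwards, look for a duplicate scan or a box from a different parallel series, and remove or renumber accordingly.

If the records don't settle it, anchor the second box independently using two or three distinctive anatomical levels. Then rerun registration from 43 onwards, since those sections may have been warped to the wrong atlas planes, and verify with landmarks you didn't use for anchoring, including some near the end.

Sections 1 to 42 can stay as they are. Record any true gap as missing data so it isn't counted as zero.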